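When an analysis accepts every apparent event, a modest error rate among the many cases where nothing happened can contribute much of the total.

Consider fluorescent spots marking nerve terminals in a young mouse's brain. Most stay put over a few minutes, but some wander. Anyone matching images taken a day apart scores each displaced spot as one terminal lost and another formed, exaggerating turnover.

Viral RNA from an artificial mosquito bloodmeal can mislead similarly. Rare base changes, probably caused by oxidation, pass quality filters and are counted as variants. Spread over thousands of positions, they make the population look too diverse. Neither analysis has a category for a mistaken observation.

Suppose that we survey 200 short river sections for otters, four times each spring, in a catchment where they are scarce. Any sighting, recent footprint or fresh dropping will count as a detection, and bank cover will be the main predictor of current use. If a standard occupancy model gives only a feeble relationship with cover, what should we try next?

Here too, several fallible observations feed one tally that is assumed correct. Unused sections correspond to the unchanged terminals and bases, while an old dropping judged fresh, or a misidentified print, supplies the spurious event. We should suspect that poor sections are being credited with otters, raising occupancy and blurring the effect of cover. More visits would add opportunities for this.

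Discarding doubtful signs would sacrifice many real detections, so model them instead. Keep a binary history for each sign, and grade individual records by rules agreed with otter specialists. A clear photograph of an otter within the section might be unambiguous, whereas a glimpsed swimmer remains ambiguous despite being a direct sighting. Give each sign its own true and false detection probabilities, allowing no false detections among unambiguous records. Those confirmed sections let the model separate the rates. Then refit with all false rates at zero. If mistakes matter, that simpler model should give higher occupancy, and may show a weaker effect of cover.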